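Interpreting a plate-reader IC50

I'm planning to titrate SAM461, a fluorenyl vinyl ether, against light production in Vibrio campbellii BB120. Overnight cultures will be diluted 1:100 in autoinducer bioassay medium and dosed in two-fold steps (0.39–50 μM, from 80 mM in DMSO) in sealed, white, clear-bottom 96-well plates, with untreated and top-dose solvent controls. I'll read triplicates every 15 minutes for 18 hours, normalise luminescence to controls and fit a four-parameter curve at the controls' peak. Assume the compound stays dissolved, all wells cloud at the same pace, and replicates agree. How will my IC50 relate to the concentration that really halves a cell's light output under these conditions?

My first thought is that a dimmer well might just contain fewer cells. To explain a halving of light, though, SAM461 would have to roughly halve the population, and these wells all cloud at the same pace. That also keeps density-dependent induction on a similar footing. The DMSO reaches only about 0.06% and has its own control, so I don't expect toxicity from either compound or solvent to distort the curve.

Next I wonder what else changes the light reaching the detector. Fluorene absorbs in the ultraviolet, so it should screen very little emission near 490 nm. White walls and a continuous clear base can pass light from bright wells to dim neighbours, but I would roughly expect a percent or so. That matters when measuring thousandfold inhibition. At the midpoint, adding one percentage point to a curve of ordinary slope moves the halfway concentration by only about 4%, and a fitted lower plateau absorbs some of that.

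Then there is the seal, which limits the oxygen that luciferase needs and could shape the height and timing of the peak. Equally dense cultures should draw oxygen down at similar rates, however, and I am comparing them at the same moment, before the controls fade. Treated wells would need substantially more available oxygen to mask inhibition, and matched growth gives me little reason to expect that. Fits at a few earlier readings would show any such drift.

I therefore expect the IC50 to be a good estimate of the added concentration that halves average light output per cell at that time, probably well within one dilution step. That requires the doses to bracket the transition. If the lower plateau sits appreciably above zero, I would report where the curve crosses 50% of control, since the fitted midpoint then marks half of the maximal effect.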